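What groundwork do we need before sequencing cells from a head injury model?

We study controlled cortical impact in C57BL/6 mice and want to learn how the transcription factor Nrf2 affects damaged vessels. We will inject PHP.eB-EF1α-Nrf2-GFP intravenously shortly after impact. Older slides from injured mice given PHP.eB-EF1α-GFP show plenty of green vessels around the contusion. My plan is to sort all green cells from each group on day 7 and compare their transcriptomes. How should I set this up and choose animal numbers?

Best answer: Map expression with the Nrf2 construct itself in injured mice before you design the sort. PHP.eB enters through endothelium, which both injury and cargo can alter. Vessels can make up around half of the labeled cells with a reporter and almost none with a therapeutic vector, so your old slides may promise cells you will never collect.

1. Inject the exact construct at the intended dose, route and interval after impact. This step matters most. Add injured and healthy GFP-only groups to separate the effects of cargo and injury. If Nrf2 might change cell identity, keep it in and add independent lineage tracing.
2. Harvest near days 3 and 7 and at any later endpoint, since vascular and astrocytic expression can be brief.
3. Stain for GFP and Nrf2 with CD31, NeuN, GFAP, Iba1 and Olig2. Include the capsid's receptor, Ly6A, although a change in it would not prove a mechanism.
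4. Score the lesion core, its border and the opposite hemisphere separately. Give densities as well as percentages, because a smaller lesion changes what you sample.
5. For each vector, calculate mice per pool = cells needed / (green cells recovered per mouse × endothelial fraction). Confirm recovery by cytometry. If the fraction is tiny, consider sorting both groups on CD31 regardless of GFP.
6. Test GFP-negative endothelium for vector-derived RNA and vector genomes, because dark cells may still carry and respond to the cargo.

Compare like cell types when you sequence. Pools of all green cells could differ simply because one is rich in vessels and the other in neurons.

The evidence for cargo effects is narrow and concerns NeuroD1 in mouse stroke, so only your pilot can establish what Nrf2 does. Counts alone will not distinguish altered barrier crossing from silencing, weak expression or cell loss. Remap if you change route, and do not extend Ly6A-dependent entry to primates.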